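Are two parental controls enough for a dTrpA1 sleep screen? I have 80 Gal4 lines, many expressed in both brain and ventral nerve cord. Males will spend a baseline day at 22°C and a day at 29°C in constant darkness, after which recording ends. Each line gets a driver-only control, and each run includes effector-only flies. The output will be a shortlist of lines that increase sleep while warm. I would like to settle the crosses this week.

Yes, they are enough. You are asking whether activating each line's whole pattern increases sleep, and parental controls address exactly that.

More is needed when someone interprets reduced sleep after activation as homeostatic compensation for brain-induced sleep. There is a driver for which, in males kept in darkness, suppressing cord expression with tsh-Gal80 abolishes the later drop while leaving sleep induction. That is why a rebound claim calls for a repeat with Gal80. Your recording stops before recovery, and your shortlist assigns nothing to particular cells. A line that works through the cord is still a valid hit, so the extra crosses would not change your answer.

Score sleep as at least five minutes without movement, and subtract each fly's baseline total from its warm-day total. Require a larger increase than in both parental controls, allowing for the number of lines tested. Exclude dead flies, check that candidates can be roused, and repeat them with fresh crosses.

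Go ahead with the three genotypes per comparison that you have planned.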